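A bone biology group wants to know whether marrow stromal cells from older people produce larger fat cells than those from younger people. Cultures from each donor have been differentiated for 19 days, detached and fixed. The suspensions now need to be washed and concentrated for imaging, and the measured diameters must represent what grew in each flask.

A histogram describes only the cells that survive collection, so begin with where a spin sends them.

A cell's mass is its lipid mass plus everything else. For lipid volume fraction f, its density is therefore about 0.91f + 1.06(1 − f) g/mL. Setting this equal to buffer, about 1.00, gives f = 0.4. Because volume scales with diameter cubed, f = Σ(droplet diameter³)/(cell diameter³). Floating thus takes the equivalent of one droplet three quarters as wide as the cell.

It follows that fatty-looking cells could travel either way, and keeping only one fraction could distort the comparison. Human marrow cultures can yield floating adipocytes, whereas six-day mouse OP9 adipocytes should be expected to sink, even above 35 µm. Density is an untested explanation, and the cause of the difference remains unknown.

For each donor, therefore, reserve unspun suspension, centrifuge the rest, and inspect surface, supernatant and pellet for nucleated, lipid-rich cells. Check counts and diameters against the reserve before discarding anything. To purify, wash any floating layer. For sinking adipocytes or defined diameters, use gentle size separation.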